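An immunologist would naturally assume that the OX40-Cre mouse deletes genes only in T cells. It also deletes them in the epidermis, so disease that starts in skin can be blamed on immune cells. Transferring marrow into other hosts separates the contributions.

Likewise, a yeast biologist takes release of the protein Cdc14 to announce chromosome separation. In certain checkpoint mutants it often comes early, for unknown reasons, and separation is mistimed. The mechanisms need not be related, but both tools are trusted beyond the circumstances that justified the trust.

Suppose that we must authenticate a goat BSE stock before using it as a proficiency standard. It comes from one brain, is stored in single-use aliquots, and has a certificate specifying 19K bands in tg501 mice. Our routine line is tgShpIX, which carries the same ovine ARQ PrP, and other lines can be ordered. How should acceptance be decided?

The certificate describes a marker in a setting other than ours, where its exclusivity may lapse. Reading 21K as proof of scrapie resembles reading deletion as proof of a T cell effect, and our line corresponds to the yeast mutant. We could discard authentic stock.

Goat BSE gives 21K in very roughly one positive tgShpIX mouse in six, possibly owing to expression or background. That figure rests on one isolate and is no acceptance threshold.

1. Test aliquots of one homogenate in ARQ, ovine VRQ and bovine PrP mice, with BSE and scrapie references.
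2. Blot each positive brain separately. A few 21K results do not establish contamination.
3. Multiply each line's fraction positive by its mean-survival score: 1.00 below 200 days, then 0.83, 0.67, 0.50 and 0.33 for successive hundreds, and 0.17 thereafter.
4. Accept the identity when VRQ mice score lowest and bovine PrP mice give mostly diglycosylated 19K. Record conflicts as inconclusive.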